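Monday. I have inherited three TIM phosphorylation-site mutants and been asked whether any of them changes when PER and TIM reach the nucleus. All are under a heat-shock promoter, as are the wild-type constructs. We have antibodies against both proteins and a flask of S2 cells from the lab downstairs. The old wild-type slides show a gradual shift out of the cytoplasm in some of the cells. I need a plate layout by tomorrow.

The usual layout would be PER plus each TIM, with the lag read as clock timing. Its flaw is that TIM needs importin α1 to bring PER in, and our subline may be short of it. If transport holds everything back, different mutants could look alike. Extra importin does not seem to alter period in flies, so that bottleneck might say little about the clock.

First I will immunoblot for importin α1 and, most importantly, run wild-type PER and TIM with importin α1 or empty vector. Low importin in particular sublines is largely an inference, so I need my own answer. Earlier or fuller entry will tell me capacity is limiting.

If it is, each mutant gets three plasmids: inducible PER, inducible TIM and a constant dose of constitutive importin α1. I must use the full-length protein, because removing the importin-β-binding domain tightens TIM binding while impairing import. I will keep matching unsupplemented wells in case excess importin covers up a mild defect.

I need three controls. PER with importin should remain cytoplasmic. TIM with importin should stain uniformly in up to about half the cells. TIM with a mutated nuclear localization signal should keep both proteins out despite supplementation.

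About two days after transfection, I will heat-shock for 30 minutes at 37°C, then fix at 0, 1, 2, 3, 4, 6 and 8 hours, since supplemented entry may start before hour two. On coded slides I will classify at least 100 cells per condition as cytoplasmic, uniform or nuclear, comparing onset and plateau within this subline.

If entry is already efficient, I may skip supplementation and confirm dependence by importin α1 knockdown. PER and TIM should then stay cytoplasmic while CLOCK stays nuclear.

If importin shortens the lag, I will report that import capacity contributes. A phosphorylation-dependent timer remains possible, but that claim needs pacemaker neurons.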